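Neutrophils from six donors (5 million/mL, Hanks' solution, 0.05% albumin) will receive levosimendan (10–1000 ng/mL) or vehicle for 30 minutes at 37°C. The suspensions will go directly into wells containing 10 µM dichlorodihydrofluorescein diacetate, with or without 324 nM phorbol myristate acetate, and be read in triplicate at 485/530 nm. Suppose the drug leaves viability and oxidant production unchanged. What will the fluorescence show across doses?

Fluorescence should be essentially flat across doses. Unstimulated wells will show a low, slowly rising signal, and phorbol ester will give a much larger rise, with each levosimendan dose matching its vehicle control within experimental scatter.

The probe enters cells, loses its acetate groups and is oxidised to fluorescent dichlorofluorescein, so unchanged viability and oxidant production should give an unchanged signal. Because the drug is not washed out, it could in principle intercept oxidants before they reach the probe. However, the top dose is only about 3.6 µM and the lowest about 0.036 µM, with some bound to albumin. Fully stimulated neutrophils at this density make very roughly 10 µM superoxide or more each minute, so the oxidant supply would quickly dwarf the drug. The drug must also compete with 10 µM probe, which becomes trapped inside cells, and with millimolar cellular glutathione. Appreciable scavenging would need exceptionally fast, catalytic activity, which there is no reason to expect. Donors will differ in burst size, but their dose curves should each be level.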